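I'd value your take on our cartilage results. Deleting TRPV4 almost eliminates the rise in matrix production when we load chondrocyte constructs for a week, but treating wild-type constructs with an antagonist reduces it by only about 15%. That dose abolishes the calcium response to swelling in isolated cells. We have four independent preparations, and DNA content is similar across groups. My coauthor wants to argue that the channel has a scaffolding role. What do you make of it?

I wouldn't argue for scaffolding yet. My best bet is that the antagonist isn't fully blocking TRPV4 inside the constructs. A dose that works on isolated cells in buffer can fall short over a week because it binds serum or albumin, is held up in the gel and matrix, or declines between feeds. Some blockers weaken within minutes even in serum-free medium, so yours needs testing whatever you culture in. Your four preparations and similar DNA content argue against chance and cell loss, but don't establish block.

The quickest check is to repeat the calcium assay on isolated cells with antagonist at 1, 3, 10 and 30 times your dose in buffer, culture medium incubated for 15 minutes at 37°C, and medium left on constructs for a full feeding interval. Use a submaximal dose of GSK1016790A as the stimulus, with matching controls lacking antagonist. Early failure points to a rapid effect of the medium, possibly binding, so raise the dose, or reduce any protein and retest. Failure only in spent medium calls for more frequent replacement. Then image the center and edge of treated constructs, ideally during loading, with knockouts defining complete block. A responsive center suggests you need longer preincubation or thinner constructs.

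Next, repeat the loading study from your current dose up to one that still blocks strongly in spent medium, starting several hours before loading, and see whether the matrix response follows block. Include unloaded and drug-treated knockout constructs up to the highest dose to catch nonspecific effects, and confirm with a chemically unrelated antagonist. GSK205 and GSK2193874 are examples from different classes.

The second possibility is that deletion changes the cells before loading begins, altering their differentiation or the pericellular matrix that transmits strain. Compare baseline matrix, stiffness and chondrocyte markers between genotypes. If these differ, or the deletion is constitutive, inducing deletion after the constructs mature is the cleaner comparison.

If the matrix response survives verified block and still disappears after late deletion, your coauthor has a case. The direct test is to rescue knockout cells with wild-type or pore-dead TRPV4 at comparable surface expression, since rescue by the mutant would support a role independent of conduction. If you must submit now, say that the response depends on TRPV4 expression and that the antagonist result is inconclusive because block within constructs was unverified.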